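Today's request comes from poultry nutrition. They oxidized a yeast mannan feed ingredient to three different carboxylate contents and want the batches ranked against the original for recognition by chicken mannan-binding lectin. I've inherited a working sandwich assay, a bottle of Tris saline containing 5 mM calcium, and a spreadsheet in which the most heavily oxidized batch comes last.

Run every batch and the original at 5, 30 and 100 mM calcium before ranking anything. Counting ions won't reassure me, because human mannan-binding lectin can under-read carboxylated mannan at 5 mM even with calcium far in excess. Going to 30 mM or beyond brings back only some of that signal. I can't assume chicken lectin matches, so I'll test it, keeping each level throughout. My measure will be batch concentration over original concentration at matching unsaturated, blank-subtracted signal. I'll rank where those ratios flatten and show all levels.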